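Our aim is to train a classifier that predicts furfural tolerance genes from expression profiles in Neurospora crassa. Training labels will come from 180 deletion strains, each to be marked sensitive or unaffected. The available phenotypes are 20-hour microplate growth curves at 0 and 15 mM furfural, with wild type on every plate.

Labeling will wait until every strain has been tested on agar and in liquid, at moderate and strong doses (initially 30 and 60 mM). Absorbance can miss agar-sensitive deletions, which would teach the classifier false negatives. Germination, lag, endpoint inhibition and extension will be scored separately, with extension expressed as the mutant's treated/untreated radial rate ratio divided by wild type's. Any reproducible sensitivity beyond wild-type variation will earn a sensitive label. Because evidence on the frequency of such misses is sparse, we will report how often the formats disagree.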